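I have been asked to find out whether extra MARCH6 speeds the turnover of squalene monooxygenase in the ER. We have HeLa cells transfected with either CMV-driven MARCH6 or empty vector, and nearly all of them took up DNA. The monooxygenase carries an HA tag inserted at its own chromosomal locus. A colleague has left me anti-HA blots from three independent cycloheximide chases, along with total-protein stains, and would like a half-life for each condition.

Before fitting anything, I should ask whether these cells could show faster turnover if it occurred. I would worry if the substrate came from a transfected CMV plasmid. So much protein can then be made that it stays largely stable even when bound by its effector, probably because the cell's ubiquitination and extraction factors run short. In that case I would move it to a weaker promoter and settle its level before adjusting the effector.

Here, though, the tag is at the native locus, so the substrate is made from its own promoter. Only MARCH6 is under CMV, which is fine for an effector. There is no substrate overexpression to correct, and I can analyze the chases as usual.

I will check that the bands lie in the linear range, normalize each to total protein, and divide by its own time-zero value. If decay looks exponential, I will fit a rate constant k and calculate the half-life as ln(2)/k. Then I will compare MARCH6 with empty vector across the three repeats.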